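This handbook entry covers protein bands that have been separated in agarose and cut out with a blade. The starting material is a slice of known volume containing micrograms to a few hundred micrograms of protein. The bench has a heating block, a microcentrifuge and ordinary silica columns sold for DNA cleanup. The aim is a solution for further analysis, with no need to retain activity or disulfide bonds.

1. Add 10 gel volumes of 7.5 M NaI and 4 of 3.75 M NaCl to promote binding.
2. **Add fresh DTT to about 1% before any heating.** Melted without it, as DNA would be, protein apparently binds but resists release, possibly through oxidation. Reductant at elution alone is insufficient.
3. Warm just until dissolved, then load the column.
4. Rinse with absolute ethanol, because watery rinses remove protein.
5. Elute with 0.1% SDS in 20 mM Tris, pH 8.
6. Compare once against a DTT-free sample, since the size of the gain is uncertain.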